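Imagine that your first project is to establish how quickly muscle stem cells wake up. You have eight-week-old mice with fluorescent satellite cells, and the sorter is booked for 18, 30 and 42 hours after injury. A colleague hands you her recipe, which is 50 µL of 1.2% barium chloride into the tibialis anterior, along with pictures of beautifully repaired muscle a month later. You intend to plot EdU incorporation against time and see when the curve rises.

Run that as written, and you would mistake a delay caused by your injection for the cells' own pace. Barium chloride kills stem cells as well as fibres. Expect to lose about half with just 10 µL, while 50 µL takes many more and postpones division. Her pictures cannot reveal this, since the difference has faded long before a month is up.

So keep the concentration and inject 10 µL. Few volumes have been tested, so check your 18-hour yield against uninjured mice, and show cells per muscle beside every percentage on your curve.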